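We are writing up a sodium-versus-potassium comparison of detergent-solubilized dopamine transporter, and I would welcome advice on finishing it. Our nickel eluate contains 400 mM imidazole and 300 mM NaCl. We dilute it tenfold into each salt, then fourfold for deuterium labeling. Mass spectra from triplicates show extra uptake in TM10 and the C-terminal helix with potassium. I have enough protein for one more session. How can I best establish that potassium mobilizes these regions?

Spend that session testing imidazole in both ions. Your samples contained 40 mM during equilibration and 10 mM during labeling, alongside 30 and 7.5 mM carried-over sodium. Matching those amounts does not guarantee matching effects. In the related serotonin transporter, imidazole can boost exchange in these regions in potassium while barely affecting sodium. Whether yours behaves similarly needs measuring, and repeating the original design cannot tell you.

1. Gel-filter the protein into each salt, preserving detergent and lipids, and recheck ligand binding.
2. Label each pool with and without imidazole at your original concentrations, keeping pH equal.
3. Compute potassium minus sodium uptake per peptide and time. That difference with imidazole, minus the same difference without it, is your bias.
4. Weigh the bias against its standard error, √Σ(s²/n), using the standard deviation s and replicate count n of all four independent conditions. Favor effects spanning consecutive times.

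Claim for potassium only the increase remaining in clean protein. Anything that disappears and then reappears with add-back is imidazole-dependent. Meanwhile, report the uptake and carryover without assigning a cause.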